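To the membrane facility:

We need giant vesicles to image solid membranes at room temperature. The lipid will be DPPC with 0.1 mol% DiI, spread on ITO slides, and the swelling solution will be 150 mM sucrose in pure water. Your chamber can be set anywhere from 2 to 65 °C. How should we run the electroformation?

Reply:

Salt often hampers electroformation, but your solution has none. A dye in the film does raise the question of whether the host lipid's properties still predict its structure. An additive can upset that prediction when there is enough of it and the host is close to adopting another arrangement. In DOPE/DOTAP, about 5 mol% dye promotes connections between bilayers, which is probably why that mixture has to be swollen near 3 °C.

Your lipid, however, is DPPC, a firm bilayer former whose chains melt at about 41 °C. A trace of DiI barely shifts that transition, and cold DPPC would be too rigid to swell properly. The ordinary rule of working above the melting temperature applies.

Dry the film under vacuum, fill with prewarmed sucrose, and electroform at about 55 °C with our standard field for two hours. Then let the chamber return slowly to room temperature for imaging.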